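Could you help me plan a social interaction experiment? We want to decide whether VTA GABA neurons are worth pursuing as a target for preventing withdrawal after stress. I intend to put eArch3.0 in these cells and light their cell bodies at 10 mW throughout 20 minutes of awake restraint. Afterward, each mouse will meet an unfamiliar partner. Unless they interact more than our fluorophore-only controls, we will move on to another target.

Build that decision on eNpHR3.0. In your conditions its effect on accumbens oscillations holds for 30 minutes, whereas eArch3.0's ebbs over the first minute, so your current design could discard a useful target.

Begin with unit recordings in a few mice, because experience is uneven across labs. Compare firing at the start and end of the 20 minutes, and just afterward, with unlit firing under restraint. If you see recovery or rebound, try briefer light or validate another inhibitor. Let the social test decide the project's future only after suppression proves durable.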